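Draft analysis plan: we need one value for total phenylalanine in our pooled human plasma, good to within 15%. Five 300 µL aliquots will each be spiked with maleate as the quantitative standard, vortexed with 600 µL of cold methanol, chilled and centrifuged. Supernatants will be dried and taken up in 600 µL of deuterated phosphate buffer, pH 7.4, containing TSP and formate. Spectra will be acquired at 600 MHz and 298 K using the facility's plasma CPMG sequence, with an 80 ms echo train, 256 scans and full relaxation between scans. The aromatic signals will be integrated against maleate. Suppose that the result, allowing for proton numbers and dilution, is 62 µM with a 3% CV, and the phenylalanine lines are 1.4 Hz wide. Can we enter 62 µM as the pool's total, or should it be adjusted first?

For 62 µM to be 15% too low, the true value would have to be about 73 µM, so I am looking for a bias of that size. Your 3% CV cannot reveal one, because all five aliquots would share it.

Protein binding can hide phenylalanine in intact plasma, but the binding is weak, and two volumes of methanol denature the proteins and should release it. Liquid left in the pellet or lost in transfer takes maleate with it, since you spike before extraction, so those losses cancel. TSP can bind residual protein, but you are not quantifying against it. Maleate's singlet near 6.0 ppm is well clear of phenylalanine at about 7.3 to 7.4 ppm, where other contributions are normally small with sensible integration limits. Full relaxation removes saturation bias.

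That leaves unequal decay during the echo train. A 15% relative loss in 80 ms requires phenylalanine to relax about 2 per second faster than maleate, equivalent to 0.65 Hz of extra natural linewidth. If your whole 1.4 Hz came from relaxation, T2 would be 0.23 seconds and the loss 30%, so the width alone does not quite exclude it. But that extreme allows nothing for field inhomogeneity, processing or unresolved aromatic couplings, which together typically supply around 1 Hz, and it ignores maleate's own decay. With the remaining 0.4 Hz, the loss is about 10% even if maleate loses nothing. With typical free-solution T2 values of one second for phenylalanine and two for maleate, it is about 4%. Substantial binding to leftover protein could shorten T2, but it should also broaden the lines, and yours look like those of a free small molecule. Closely spaced CPMG pulses should likewise keep coupling distortion small.

The likely bias is therefore a few percent, within your tolerance, and a correction would rest on assumed relaxation times. Enter 62 µM as the pool's total, in the usual sense of free plus reversibly bound phenylalanine, without adjustment. I am about 90% confident that it is good to within 15%.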